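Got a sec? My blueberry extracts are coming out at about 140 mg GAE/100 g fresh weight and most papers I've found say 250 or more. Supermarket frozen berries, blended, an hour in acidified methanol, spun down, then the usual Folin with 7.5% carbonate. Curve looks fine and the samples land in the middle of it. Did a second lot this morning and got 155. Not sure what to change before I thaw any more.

My first bet is incomplete extraction from the skins. They hold much of the phenolics, blending tends to leave them as flakes, and a single soak leaves a fair amount behind. Getting 140 and then 155 suggests something systematic.

Don't thaw any more yet. If you still have this morning's pellet, grind it in fresh acidified methanol, about 10 mL per gram of starting fruit, sonicate for 15 minutes and spin. Repeat with 70% acetone containing 0.5% acetic acid, which is better for proanthocyanidins. Assay each against its own solvent blank. If together they add more than about 10 to 15%, your extraction needs improving.

If they add little, or the pellet is gone, check these with the extracts you have:

- Recheck the calculation. It should be mg/L from the curve × dilution × total extract volume in litres × 100, divided by grams of fruit. Berries contribute about 0.85 mL of water per gram, so counting only the added solvent makes you read low.
- Spike an extract with gallic acid and look for 90 to 110% recovery. Strongly acidified extract can use up the carbonate, so if recovery is poor or the reaction is well below pH 10, dilute further in water.
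- Make a fresh gallic acid stock. One made too strong gives a straight curve and low results.

For the next lot, grind the berries still frozen, in liquid nitrogen if you have it, and weigh 2 g straight into 15 mL of cold 80% methanol with 1% formic acid. Blending thawed fruit without solvent lets polyphenol oxidase destroy phenolics within minutes, and re-extraction won't recover those. Extract three times, using the acetone mix last if it helped, then pool and make up to 50 mL.

If it stays low, the spin may be removing phenolics held on fine pulp. To check, react spun and unspun portions of one extract, filtering both and the standards (0.22 μm nylon) just before reading. Report any extra separately, since most published values are for cleared extracts.

If you still get about 150 with a pale pellet and good recovery, I'd believe it. Large cultivated berries can be that low, so check whether those papers used wild lowbush fruit, which usually runs higher.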